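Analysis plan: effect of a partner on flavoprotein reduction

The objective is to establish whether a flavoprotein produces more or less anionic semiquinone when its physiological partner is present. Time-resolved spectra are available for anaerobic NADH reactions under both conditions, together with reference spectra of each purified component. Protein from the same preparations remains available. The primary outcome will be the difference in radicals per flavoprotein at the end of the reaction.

A quick fit could report inhibition where the partner actually promotes radical formation. Association can depress the semiquinone's absorbance, which references from isolated proteins translate into a lower concentration. This behavior is documented for just one pair, so we will determine its size and direction here.

For the optical control, we will titrate the flavoprotein anaerobically with dithionite to its maximum at 377 nm, then add partner at working concentrations with no more reductant. We will compare the result with the summed component spectra, corrected for dilution. A rapid decrease will be attributed to binding only if the partner is not reduced and electron paramagnetic resonance (EPR) shows no radical loss.

The primary outcome will come from EPR of matched frozen endpoints with and without partner. Samples, resting protein and standards will share identical, nonsaturating settings. Double integrals will be converted to concentrations using 5–80 μM semiquinone standards, or an independent spin standard if conversion is incomplete.

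We will retain ordinary fitting for kinetics if mixed and summed spectra agree across the relevant redox states.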